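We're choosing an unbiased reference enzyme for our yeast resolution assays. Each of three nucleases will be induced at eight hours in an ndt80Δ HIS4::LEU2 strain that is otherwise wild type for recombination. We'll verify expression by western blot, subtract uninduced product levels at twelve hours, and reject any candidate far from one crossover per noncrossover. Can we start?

Your blank will keep changing during those four hours, and your candidates may interfere with what changes it. When an enzyme uses up the precursors of a background signal, deducting the full blank removes some of the enzyme's real output too.

The ndt80Δ arrest doesn't end double-strand breakage, so noncrossovers keep accumulating. An induced nuclease probably cleaves some of their precursors, and can score as crossover-specific while being unbiased. You could reject exactly the enzyme you want.

Before starting, move the constructs into a REC104-FRB anchor-away background, so that you can switch breaks off. Let junctions build until 80–85% of cells are fully synapsed, then add 1 µg/mL rapamycin. Wait about an hour, using a rapamycin-only pilot to confirm that both products have levelled off. Then add 4 µM β-estradiol, and judge each candidate on the products gained since its own induction sample.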